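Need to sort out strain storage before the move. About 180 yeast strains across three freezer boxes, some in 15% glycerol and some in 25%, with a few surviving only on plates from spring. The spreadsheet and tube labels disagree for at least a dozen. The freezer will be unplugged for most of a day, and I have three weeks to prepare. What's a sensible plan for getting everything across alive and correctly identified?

I'd make fresh, verified stocks of anything doubtful and move the collection on dry ice, with a duplicate set in someone else's −80 °C freezer. Both 15% and 25% glycerol are fine, so there's no need to standardise. Thawing is the main risk.

This week, rescue the spring plates first. Streak onto YPD, or selective medium for plasmid strains. If nothing grows, put a generous scrape into liquid medium for several days. Meanwhile, book the backup space, order dry ice and inventory the boxes on dry ice, photographing labels and recording positions. Keep the original spreadsheet untouched and log corrections in a copy.

In week two, streak the disputed and rescued strains from their current sources, scraping frozen stocks without thawing them. Replica plate onto dropout and drug plates, check mating type, and use colony PCR where markers can't separate the candidates. Point mutations need sequencing, so send those early. Test the neighbours of mismatched tubes too, since a shifted spreadsheet row can affect a whole run. Anything unresolved gets marked as unverified and kept, or requested again from its source.

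By early in week three, freeze duplicates from fresh growth in 15% glycerol, using cryovials with a unique number on both lid and side. Copying all 180 is a few afternoons' work. If time runs short, prioritise the irreplaceable strains, or make the backup in two 96-well plates, taking care over cross-contamination. Check that the new stocks grow before discarding any plates.

On the day, bury the boxes in about 10 kg of dry ice in a thick polystyrene chest, with extra for topping up. Leave it vented and transport it with good ventilation. Pack enough for 48 hours, because the freezer may need to stand before restarting and will take hours to cool. Reload only once it has held −80 °C overnight, then streak a few strains from each box before giving up the backup space.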